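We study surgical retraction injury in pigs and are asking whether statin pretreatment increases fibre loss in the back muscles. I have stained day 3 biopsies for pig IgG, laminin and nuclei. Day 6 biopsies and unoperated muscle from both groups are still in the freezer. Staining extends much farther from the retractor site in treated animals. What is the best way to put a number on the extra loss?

First establish whether those distant fibres died, since IgG also enters fibres with survivable membrane damage. Score blind against each group's unoperated muscle. Count positive fibres with normal dimensions and contours, peripheral nuclei and no neighbouring infiltrate as leaky, and infiltrated positive fibres as necrotic. Express each as a percentage of all fibres.

Widespread survivable uptake has only limited support, from autophagy-impaired mice, so section your day 6 samples at matching distances. Large, IgG-free fibres with peripheral nuclei favour recovery. Small, centrally nucleated fibres expressing embryonic myosin point to real loss.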